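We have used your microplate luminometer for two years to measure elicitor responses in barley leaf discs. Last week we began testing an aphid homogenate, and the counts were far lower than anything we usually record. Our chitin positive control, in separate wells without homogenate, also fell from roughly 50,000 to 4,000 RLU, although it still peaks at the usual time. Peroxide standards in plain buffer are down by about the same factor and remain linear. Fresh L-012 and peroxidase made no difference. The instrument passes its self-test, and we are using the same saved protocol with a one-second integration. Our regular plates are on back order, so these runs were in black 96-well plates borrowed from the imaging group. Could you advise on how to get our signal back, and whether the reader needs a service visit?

The black plates are almost certainly the cause, and a service visit is unlikely to be needed. Luminescence assays normally use white plates, which reflect light towards the detector. Black plates absorb it, commonly reducing counts about tenfold. That fits your standards and chitin control falling by the same factor while linearity and timing are unchanged.

1. Confirm it by dividing one peroxide, L-012 and peroxidase mixture between a black and a white plate and reading both promptly. A few unused wells in an old white plate will do. You should see roughly the twelvefold difference you have lost.
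2. Use any solid, opaque white, flat-bottomed 96-well plate until your order arrives. Untreated polystyrene is fine, but check that the plate height matches your saved protocol. Avoid clear plates, which leak light between wells.
3. If you must continue with black plates, try a two to three second integration, reading fewer wells to keep each cycle within about two minutes. This improves precision, although weak responses may still be missed. Include chitin on every plate, and do not pool raw counts across plate types.
4. If standards remain low in a white plate, make fresh buffer and check its pH, look for a changed read height or attenuation filter, and clean the accessible optics as the manual describes. Should that fail, send us the readings from both plates so that we can assess the need for service.

The aphid homogenate is worth repeating in white plates before you judge its activity. In that run, include a peroxide standard with and without homogenate, because crude insect extracts can consume peroxide or inhibit the light reaction. If the standard drops, dilute or desalt the homogenate and test again.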